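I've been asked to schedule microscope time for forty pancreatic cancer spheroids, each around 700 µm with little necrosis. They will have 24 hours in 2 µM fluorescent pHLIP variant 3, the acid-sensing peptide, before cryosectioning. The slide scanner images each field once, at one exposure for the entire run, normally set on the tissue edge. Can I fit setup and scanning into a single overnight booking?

Bleaching would be most people's concern, but each field is only imaged once. What bothers me is fixing the exposure on the region assumed to be brightest because it meets the probe first. Given a whole day, a probe that stays wherever it is captured can pile up in a poorly supplied place.

For me that place would be the acidic center. An exposure that suits the edge could saturate it, flattening the differences between spheroids and costing me a second night.

In large colorectal spheroids, this treatment leaves a moderate nonspecific rim, a dip around 50-100 µm and a far brighter core, probably because acid-inserted peptide is retained. I can't assume that pancreatic cells will match, so I'll book a short pilot before the overnight slot. I'll take 5 µm equatorial sections from a few spheroids, alongside some treated with non-inserting K-pHLIP, and profile them in 20 µm bins. If the same thing happens here, the active peptide should rise beyond the dip while the control stays low. Then I'll set the exposure on the brightest zone, leaving headroom, and confirm that the dip still reads above background.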